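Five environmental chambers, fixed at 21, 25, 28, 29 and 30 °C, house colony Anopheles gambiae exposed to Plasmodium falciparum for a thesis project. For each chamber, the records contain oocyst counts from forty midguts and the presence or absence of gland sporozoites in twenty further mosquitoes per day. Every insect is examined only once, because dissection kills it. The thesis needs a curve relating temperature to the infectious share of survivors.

The usual approach takes oocyst prevalence as the final infectious share and adds an incubation delay, which wrongly assumes that heat losses end at establishment.

Follow N surviving mosquitoes instead. About N × O carry oocysts. Only a fraction C of these will ever have gland sporozoites, perhaps because other infections are cleared or their oocysts never burst. Of the successes, a fraction F(t) has finished by day t. Dividing the expected positives by N gives p(t) = O × C × F(t), so each day's positives are binomial with n = 20 and probability p(t).

Midguts determine O, the timing of the rise determines F, and the plateau relative to O determines C. Fit both kinds of dissection together, giving every chamber its own C, and confirm that gland prevalence has levelled off.

Expect C near one in the moderate chambers, then a steep fall past 28 °C to roughly 0.15 at 30 °C. Fixing C at one therefore exaggerates the hottest result about sevenfold. That magnitude is poorly replicated, so verify it with a fresh feed.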